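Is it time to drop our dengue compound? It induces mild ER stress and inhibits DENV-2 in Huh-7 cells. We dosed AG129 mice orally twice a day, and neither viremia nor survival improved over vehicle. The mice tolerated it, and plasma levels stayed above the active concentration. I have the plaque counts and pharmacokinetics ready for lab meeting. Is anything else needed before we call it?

Your data come from animals that cannot sense type I or II interferon, so any benefit requiring those signals would be invisible. An ER stress inducer may require them, although the evidence is limited. Check yours before dropping it. Infect AG129 and wild-type marrow-derived macrophages under identical conditions, with vehicle or a nontoxic dose. Provided both yield enough virus, calculate log10(vehicle titer / treated titer) for each and test whether the reductions differ. Inhibition in wild-type cells alone makes your mouse result inconclusive. Inhibition in both strengthens the case for stopping.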